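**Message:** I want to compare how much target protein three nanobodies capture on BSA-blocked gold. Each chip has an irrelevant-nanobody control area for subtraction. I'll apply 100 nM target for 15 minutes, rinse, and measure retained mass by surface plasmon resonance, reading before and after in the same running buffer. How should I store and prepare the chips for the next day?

**Reply:** Refractive-index mismatch is the familiar concern, but taking both readings in one buffer removes it.

Your control does contact the sample, and a reference that reacts on its own can turn subtraction into false signal. On these very surfaces, proteins that rinse away can leave the control's electrical potential shifted, exaggerating or masking binding in a voltage assay.

For that to matter, though, potential has to be what you measure. You are reading retained mass optically, which doesn't register this shift. Protein that leaves contributes nothing, and protein that sticks nonspecifically is what your control is there to estimate.

Refrigerate the chips in PBS overnight, equilibrate in running buffer until the baseline settles, and subtract the control normally.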